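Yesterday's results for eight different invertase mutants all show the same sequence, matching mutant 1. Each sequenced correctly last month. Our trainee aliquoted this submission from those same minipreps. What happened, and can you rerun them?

Most likely mutant 1 went into all eight submission tubes, though the reads alone can't show where the mix-up happened. I can't rerun samples myself, so you'll need to ask your sequencing provider, ideally with fresh aliquots.

There are three explanations worth considering:

- The same miniprep was sampled eight times. Your stocks would be fine, and fresh aliquots will fix it.
- The facility duplicated a sample or file, or one file was aligned repeatedly. Open the raw traces, since identical peaks and quality scores indicate duplicated data, while separate reactions differ slightly.
- Mutant 1 contaminated the stocks or a shared primer or water tube. This is less likely, as carryover usually gives mixed peaks at the mutated positions.

Check the traces today, looking at both mutant 1's site and each sample's expected site. Then aliquot all eight again with fresh primer and water, and have the trainee do it with you, moving each tube to a new rack row once used. Ask the facility to repeat a couple of yesterday's tubes too, which is often free.

If only the fresh aliquots read correctly, the error was in the submission. If both sets do, it was downstream. If the fresh ones are still wrong, restreak your glycerol stocks or retransform, and sequence single colonies before using those plasmids again.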